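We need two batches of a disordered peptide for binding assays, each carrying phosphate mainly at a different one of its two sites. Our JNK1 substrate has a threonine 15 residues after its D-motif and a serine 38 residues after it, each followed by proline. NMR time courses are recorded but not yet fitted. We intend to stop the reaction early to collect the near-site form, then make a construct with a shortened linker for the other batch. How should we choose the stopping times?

Each NMR curve arises as docked JNK1 repeatedly samples the flexible chain and occasionally modifies a site. Between roughly 13 and 43 residues downstream, distance changes that rate little. The acceptor and its flanks matter more, with serine generally faster than threonine. Your early batch may therefore carry phosphate mostly on the far site, and shortening the linker is unlikely to change the winner.

1. Assign the peaks with single alanine mutants. Fit each site to p(t) = 1 − exp(−kt), and confirm that both approach completion.

2. Give the sites matching or similarly efficient flanks. Make one construct with serine near and threonine far, and another with only those acceptors exchanged. Keep both sites downstream, because upstream sites react very slowly and may never finish.

3. Measure r = k_fast/k_slow in each construct. If the order does not reverse, suspect the flanks, which can outweigh the acceptor. Equalise them, or move each acceptor together with its flanks.

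4. Check that the curves have no lag and that removing either site leaves the other's rate about the same. The next step requires this independence.

5. Calculate the fraction modified only at the fast site, [1 − exp(−k_fast t)] × exp(−k_slow t). Stop each reaction at its maximum, t = ln(1 + r)/k_fast, using the same conditions as in the time course.

6. Decide whether to purify. That maximum is about 40% for r = 2 and about 70% for r = 10. Waiting for 90% early-site occupancy leaves the late site at 1 − 0.1^(1/r), or 68% and 21% respectively.

These design rules come largely from one scaffold, results elsewhere are mixed, and clean reversal with matched flanks is still an inference. Verify the occupied site in a small test batch of each construct before scaling up.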